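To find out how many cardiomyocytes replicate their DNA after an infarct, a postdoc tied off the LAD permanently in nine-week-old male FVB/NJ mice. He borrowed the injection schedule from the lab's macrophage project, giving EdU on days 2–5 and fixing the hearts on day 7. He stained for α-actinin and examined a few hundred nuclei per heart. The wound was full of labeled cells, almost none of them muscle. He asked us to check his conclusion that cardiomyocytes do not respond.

The main flaw is the borrowed schedule. Inflammatory and interstitial cells proliferate early, whereas cardiomyocyte DNA synthesis in this model crests late in the second week. Each injection labels only briefly, so his schedule would be expected to show a tenth of the peak or less. Plentiful interstitial labeling beside negative muscle should prompt a change of dates. We recommend repeating the work as follows.

1. Inject ligated and sham mice with 200 µg EdU intraperitoneally once daily on days 12, 13, 14 and 15. Collect the hearts on day 17. This change matters most.
2. Cut five sections at 500 µm intervals, beginning at the ligature.
3. Hybridize a Tnnt2 intronic RNAscope probe, preferably with 20 probe pairs, and then develop the EdU. The probe marks the nucleus itself. Actinin marks cytoplasm, so an adjacent interstitial nucleus can pass for a muscle nucleus.
4. For each zone, calculate 100 × double-positive nuclei / all probe-positive nuclei. Include the surviving muscle inside the infarct, where about 2% may label, compared with about 0.5% at the border.
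5. Count far more nuclei. Relative counting error is about 1/√k for k positives, so reaching 20% takes around 5,500 border nuclei or 1,300 infarct nuclei. Use mice as the replicates.
6. Verify that sham and remote cardiomyocytes are almost entirely negative and that interstitial cells in the wound are labeled.
7. Before suggesting division, co-stain for phospho-histone H3 and look for condensed chromosomes. Scattered foci may mean only late G2, and convincing mitoses will probably be very rare.

The evidence for the exact peak is thin. He can check it with staggered four-day windows across three weeks, holding the dose and harvest delay constant. That pilot should come first if he changes strain, sex, age, injury or treatment.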